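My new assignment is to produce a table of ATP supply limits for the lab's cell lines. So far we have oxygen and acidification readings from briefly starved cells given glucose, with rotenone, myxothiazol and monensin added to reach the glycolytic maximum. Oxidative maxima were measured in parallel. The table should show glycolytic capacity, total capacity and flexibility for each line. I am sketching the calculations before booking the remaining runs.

The routine approach counts every proton released after respiratory blockade as glycolytic, but cells given these drugs can register a capacity with no sugar at all. That floor may be somewhat under a fifth of the glucose value, and it carries into every derived column. Its origin is unknown and its size is poorly established, so each line needs its own measurement.

1. Most importantly, I will add wells with glutamine alone and pyruvate alone to every run, alongside glucose wells and cell-free blanks. Starvation, injections and timing must match. A zero baseline in glutamine tells me nothing about what happens after the drugs.
2. I will obtain proton production by dividing blank-corrected acidification (mpH/min) by the relevant medium's buffering power (mpH/pmol H⁺).
3. I will deduct respiratory acid, roughly 0.95 times mitochondrial oxygen consumption with glucose at pH 7.4. Full inhibition makes this zero, leaving the floor intact.
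4. Using one ATP per proton and normalizing to protein gives me G for glucose and B for each control. The conversion presumes negligible growth and has been fully validated only with glucose.
5. My table will show G, B and B/G, with B marked as apparent so that nobody reads it as glycolysis fueled by glutamine or pyruvate.
6. I will add G − B, worked out separately for each independent experiment. It is a sensitivity estimate that assumes glucose leaves the floor unchanged, and I will not extend it to baseline rates.
7. I will compute total capacity (glycolytic plus oxidative maxima) and flexibility both including and excluding B, and stand behind only the conclusions they share.

Should absolute values matter, I will assay lactate over the acidification interval in glucose and glutamine wells, avoiding pyruvate because it can yield lactate without net acid. If the glucose wells release about B more acid than lactate, subtraction gains support. If the two match, I will favor G.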